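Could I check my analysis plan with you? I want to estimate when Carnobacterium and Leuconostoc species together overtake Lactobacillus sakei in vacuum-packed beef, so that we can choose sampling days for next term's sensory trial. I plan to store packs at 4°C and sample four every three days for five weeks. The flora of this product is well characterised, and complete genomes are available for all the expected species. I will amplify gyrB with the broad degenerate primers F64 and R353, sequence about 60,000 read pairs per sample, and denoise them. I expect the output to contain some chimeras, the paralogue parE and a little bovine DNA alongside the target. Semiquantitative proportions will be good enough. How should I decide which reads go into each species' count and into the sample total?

Our first instinct would be to keep gyrB and discard everything else, so let's see whether each exclusion is safe. Chimeras have no single parent and bovine reads say nothing about the flora, so both can go. Losing them hardly threatens depth: even assuming only a tenth of the reads survive, we have 60,000 × 0.1 = 6,000, ample for comparing dominant groups.

The parE reads are different, because they come from the very bacteria we are counting. Degenerate primers need not favour the same paralogue in every species. If a Leuconostoc or Carnobacterium amplifies mainly through parE, keeping only gyrB could make it look scarce even after it has taken over. That is a risk rather than something we know about these primers.

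Could we misassign parE? With complete genomes for all expected species, we can match both genes directly, so that objection largely disappears. Confusion between close relatives within either genus would not alter their combined count.

Could including it count some species twice? Yes, since both genes are normally single-copy and some species may amplify both well. Assuming the ratio between our groups doubles every three days, a twofold bias moves the crossover by three days, one sampling interval. If it doubles every nine days, the shift is nine, so we cannot call this negligible. But a twentyfold undercount from discarding parE would cost over four doublings, since 2⁴ is 16, and could hide the crossover altogether.

So we should assign denoised, nonchimeric variants against both genes and count each species as its gyrB plus parE reads. The total should contain all bacterial reads from those two genes, including any unassigned to species. I am fairly confident this will serve for semiquantitative proportions, though less sure of the exact day. As one precaution, we should sequence an equal-genome mixture of the main species, which would expose any imbalance worth correcting before we fix the sensory dates.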